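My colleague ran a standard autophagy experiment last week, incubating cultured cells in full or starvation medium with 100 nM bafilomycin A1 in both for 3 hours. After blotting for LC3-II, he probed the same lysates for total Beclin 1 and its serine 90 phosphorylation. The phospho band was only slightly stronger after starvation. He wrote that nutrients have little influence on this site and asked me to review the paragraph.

His conclusion needs lanes without bafilomycin. That treatment can itself induce S90 phosphorylation in fed cells, so his reference was probably already elevated, making starvation look ineffective. He should repeat both media with and without the drug, normalize phospho-S90 to total Beclin 1, and divide starved by fed using only the drug-free values. Separate fed cultures given 5 mM N-acetylcysteine for 1 hour before drug or vehicle would test the likely, though not firmly established, cause. If the antioxidant prevents the rise, reactive oxygen species are implicated.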